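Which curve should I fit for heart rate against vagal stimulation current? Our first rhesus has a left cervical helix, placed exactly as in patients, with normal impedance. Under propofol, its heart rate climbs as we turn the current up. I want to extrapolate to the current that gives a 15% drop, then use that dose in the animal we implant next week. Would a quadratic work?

Get the sympathetic trunk out of the cuff before fitting anything. In rhesus it commonly hugs the vagus and may be fused to it, so the clinical technique can capture both. That could explain your rising curve, although evidence for such reversals is sparse. Discuss inspecting and reseating the first implant with your veterinarian.

Next week, follow the trunk along the full dissection under magnification. Failure to find it suggests fusion. Ease it away, carefully opening shared epineurium if necessary and leaving fascicles unharmed, and check that no coil includes it.

Also abandon the 15% target. A properly placed left cuff lowers heart rate by only a few percent, so chasing bradycardia invites excessive current. Titrate against spontaneous breathing under propofol instead. Starting at 0.2 mA, apply biphasic 30 Hz pulses, 100 µs per phase, for 30 seconds, with 30 seconds or more off on either side. You want a repeatable respiratory drop exceeding 20%. Expect the rate to roughly halve around 0.8–1.2 mA. Even then, sympathetic fibers inside the vagus may contribute.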